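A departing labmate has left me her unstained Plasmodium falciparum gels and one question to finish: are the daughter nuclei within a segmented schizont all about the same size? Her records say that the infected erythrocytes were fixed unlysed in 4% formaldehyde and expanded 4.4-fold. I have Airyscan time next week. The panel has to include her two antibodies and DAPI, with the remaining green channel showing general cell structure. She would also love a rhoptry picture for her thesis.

Those requests need two pieces of gel, because DyLight 488 NHS ester gives two different patterns. Her picture calls for plain PBS, which highlights concentrated protein. Reusing that mix for my measurements would leave me short of boundary contrast, and two fused nuclei would look like one large daughter. My piece needs 3% BSA in the dye mix itself, as well as in the block, to outline the erythrocyte, the parasite and each nuclear envelope.

Once primaries are washed off, I'll use 10 µg/mL ester alongside secondaries and DAPI, allowing 2.5 hours on a dark shaker at room temperature. Three 10-minute PBS/Tween-20 washes and re-expansion follow, then stacks at 0.2 µm spacing.

Subtracting the membrane image from the DNA image should help an automatic threshold find individual nuclei. I'll examine the surfaces, particularly outliers, for merging, splitting or lost interiors. The expansion divisor is 4.4³, roughly 85, and the sizes remain DAPI-based.

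Since the approach is only lightly tested, her piece doubles as my control. Mine should have more distinct rims, regardless of brightness.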